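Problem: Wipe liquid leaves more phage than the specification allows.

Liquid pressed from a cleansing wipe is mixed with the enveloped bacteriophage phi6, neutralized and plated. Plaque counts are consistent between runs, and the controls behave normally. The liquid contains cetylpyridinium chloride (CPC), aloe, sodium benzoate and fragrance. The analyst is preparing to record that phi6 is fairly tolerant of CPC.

Possible cause: Benzoate can inhibit CPC, making a potent active look feeble in a finished product. Repeating the assay only repeats that bias.

Action: Prepare CPC by itself at the wipe's concentration, and a second portion with benzoate restored. Assay both beside the wipe liquid at equal pH, soil load and exposure. Consistently higher survival with benzoate indicates antagonism. If neither preparation leaves plaques, shorten exposure. If the mixture outperforms the liquid, examine other ingredients and CPC content.

Reporting: Judge tolerance from CPC alone. Support for benzoate interference is limited and may not extend to phi6.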